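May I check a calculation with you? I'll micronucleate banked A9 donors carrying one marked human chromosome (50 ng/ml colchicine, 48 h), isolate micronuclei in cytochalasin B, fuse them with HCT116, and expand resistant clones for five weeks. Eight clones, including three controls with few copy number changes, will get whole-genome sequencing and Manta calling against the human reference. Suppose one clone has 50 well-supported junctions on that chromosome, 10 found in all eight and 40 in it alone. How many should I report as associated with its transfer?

I'd report 40. Manta calls differences from the human reference, so the total of 50 includes anything that the donor chromosome or HCT116's own copies already carried. Independent transfers wouldn't create the same ten junctions eight times over, including in your three controls, so those ten are background and come off.

Could the other 40 have been there beforehand too? They would have to come from a rare donor cell with a heavily rearranged chromosome, since anything common in the bank should turn up in other clones. That's possible, but the chromosome has just passed through a micronucleus, where breakage and rejoining can produce dozens of junctions at once, and that is much the likelier source. Nor is it plausible that 40 shared junctions were missed in all seven other clones, given comparable coverage.

Then there are the five weeks of expansion. A junction arising after the first few divisions would usually be in too small a fraction of cells to be well supported. HCT116 is also fairly stable in chromosome structure, as its mismatch repair defect mainly causes substitutions and small indels. I wouldn't expect ordinary growth to put dozens of rearrangements on one chromosome.

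So the subtraction stands, and I'd write: “This clone carried 40 clone-specific junctions associated with transfer of the chromosome, after exclusion of 10 shared by all eight clones.”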